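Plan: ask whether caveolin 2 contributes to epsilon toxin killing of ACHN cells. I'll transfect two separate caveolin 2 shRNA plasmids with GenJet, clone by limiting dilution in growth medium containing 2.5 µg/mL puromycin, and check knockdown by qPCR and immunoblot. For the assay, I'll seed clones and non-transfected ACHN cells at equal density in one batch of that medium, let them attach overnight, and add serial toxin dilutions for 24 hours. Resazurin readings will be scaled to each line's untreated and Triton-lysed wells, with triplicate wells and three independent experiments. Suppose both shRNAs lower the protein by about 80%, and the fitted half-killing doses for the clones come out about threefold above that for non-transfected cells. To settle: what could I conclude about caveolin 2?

I could conclude nothing about caveolin 2 yet, because the comparison cells are being poisoned by the assay medium. It contains 2.5 µg/mL puromycin, which the clones resist and non-transfected ACHN cells do not. After roughly 40 hours at a selecting concentration, the parental cells will be dead or badly stressed. Scaling to their untreated wells corrects for lost signal, but cannot restore a normal toxin response. If the dying cells succumb more easily, that alone could make the clones look threefold more resistant, and the bias would recur with both shRNAs and in every repeat.

Could selection or shRNA expression itself also shift sensitivity? Two hairpins argue against a sequence-specific off-target effect, but both share the vector and cloning history, and ordinary clonal variation could plausibly reach threefold.

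I'll repeat the assay with all lines in puromycin-free medium, including several non-targeting shRNA clones made in parallel. A shift that persists against those controls, ideally reversed by shRNA-resistant caveolin 2, would support a contribution to killing.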